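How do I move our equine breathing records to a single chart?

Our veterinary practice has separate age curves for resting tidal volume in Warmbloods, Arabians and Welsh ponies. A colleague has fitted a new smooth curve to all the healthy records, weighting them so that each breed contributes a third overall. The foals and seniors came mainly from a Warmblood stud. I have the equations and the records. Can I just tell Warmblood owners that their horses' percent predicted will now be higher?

Best answer: Check by age first. Equal contributions overall do not mean equal contributions among foals or seniors. Your largest breed probably dominates both ends, so the curve can treat changing breed membership as growth or aging. Since it was fitted afresh, it may even run above the old Warmblood curve.

The most useful step is to overlay all four curves across your ages, separately by sex if the equations use it. Then calculate new percentage = old percentage × old prediction / new prediction. Warmbloods gain where the new curve is below theirs, barely move near a crossing, and lose where it is above.

Next, multiply each breed's fitting weight by its count in each age band, and divide by the band's weighted total. Shares that trend with age warn that breed and age are confounded.

For comparison, average the three existing predictions at each age. That keeps the mix fixed and stays within their range. Report both versions if interpretations differ. I cannot tell whether your curves cross without seeing them, and comparing equations will not establish which better detects disease.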